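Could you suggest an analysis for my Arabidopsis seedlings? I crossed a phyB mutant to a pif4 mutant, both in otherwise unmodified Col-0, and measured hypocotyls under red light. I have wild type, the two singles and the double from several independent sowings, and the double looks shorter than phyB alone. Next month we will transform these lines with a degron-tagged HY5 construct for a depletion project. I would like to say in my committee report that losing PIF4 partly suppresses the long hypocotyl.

You can use a standard double-mutant analysis. A degron complicates this kind of claim when it is already in the organisms being scored. Even uninduced, it may lower its protein enough to alter a mutant while leaving the wild type looking normal, and then you need protein measurements and untagged mutants for comparison. Your transformation is still a month away, so the seedlings you measured contain no tag.

1. Calculate the mean hypocotyl length of each genotype within each sowing, and treat sowings as your replicates.
2. Subtract the double mutant's mean from the phyB mean for each sowing. Report the average shortening with its confidence interval.
3. Plot all four genotypes, so readers can see how close the double comes to wild type and what pif4 does alone.
4. If you also want to claim that PIF4 matters more when phyB is missing, test the interaction between the two mutations, with sowing as a block.

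If the double is reliably shorter than phyB but longer than wild type, partial suppression is the right description.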